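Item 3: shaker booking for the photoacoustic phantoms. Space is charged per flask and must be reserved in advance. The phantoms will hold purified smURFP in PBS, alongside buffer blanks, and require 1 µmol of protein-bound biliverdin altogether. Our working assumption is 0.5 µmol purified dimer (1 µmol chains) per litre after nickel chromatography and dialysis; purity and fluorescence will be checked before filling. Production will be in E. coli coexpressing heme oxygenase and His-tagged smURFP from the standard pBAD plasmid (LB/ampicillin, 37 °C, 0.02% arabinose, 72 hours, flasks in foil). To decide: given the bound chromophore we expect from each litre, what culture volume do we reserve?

One litre is expected to give 1 µmol of chains, each with one attachment cysteine, so a single litre would suffice only if every site carried biliverdin. Even one chromophore per dimer would raise the requirement to two litres. Both figures assume that pigment production keeps pace with protein production.

That assumption is weak because smURFP cannot make its own chromophore. Heme oxygenase must produce each biliverdin from a heme, and E. coli regulates heme synthesis around its own modest needs. Coexpression supplies the enzyme, but this medium has no added heme or precursor, while the chains accumulate to roughly 15 mg per litre. The 72 hours allow time for attachment and the foil limits photodamage, but neither removes the supply limit. There is therefore a substantial risk that most chains will be empty.

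The planned checks would not reveal this. Nickel resin captures loaded and empty protein alike, both look pure on a gel, and a small loaded fraction still fluoresces strongly. Loss during dialysis is not a concern, since attached biliverdin is covalently held.

The volume in litres is thus the reciprocal of the fraction of chains loaded. Occupancy of 25% requires four litres, 10% requires ten, and 5% requires twenty. The stated facts do not fix that fraction, but with unsupplemented LB it is prudent to budget near the low end. Because the range is wide and every flask is charged, one small culture is worth running before the booking becomes final.

That culture should use the intended flask and conditions, followed by the same purification. Absorbance near 642 nm, with an extinction coefficient expressed per bound chromophore, then gives bound biliverdin per litre directly. Dividing 1 µmol by that yield sets the volume, so 0.1 µmol per litre would cut the booking to ten litres and 0.025 would raise it to forty.

Budget provisionally for 20 litres, assuming about 0.05 µmol of bound biliverdin per litre, and confirm the reservation at the volume the pilot flask indicates.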